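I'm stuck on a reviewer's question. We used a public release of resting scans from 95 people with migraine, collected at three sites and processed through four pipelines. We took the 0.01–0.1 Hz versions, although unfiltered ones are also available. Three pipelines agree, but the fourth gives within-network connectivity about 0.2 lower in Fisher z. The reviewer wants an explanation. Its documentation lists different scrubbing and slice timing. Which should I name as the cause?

Name neither yet. Released files do not always receive the processing on their label, so your comparison could be mixing filtered and unfiltered data.

Download the unfiltered versions for the same people and atlas. Within each pipeline, find every person's largest absolute difference between versions. If it is zero, the filter option changed nothing. To learn whether such twins are both filtered or both unfiltered, plot spectra with each site's repetition time and look for strong suppression beyond 0.1 Hz.

Should a filter be missing, repeat your comparison using unfiltered data throughout. For each network, subtract the matched within-person gap in z from the original gap. That estimates what the mismatch contributed.

Expect hundredths of a z unit, which would leave most of your 0.2 standing. This expectation rests on limited evidence, so report your own figure. Also calculate mean within-network minus mean between-network correlation. If that is near zero, check region ordering and alignment.

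Give the reviewer any verified mismatch and its contribution first. Describe scrubbing and slice timing as untested until you have varied each separately.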